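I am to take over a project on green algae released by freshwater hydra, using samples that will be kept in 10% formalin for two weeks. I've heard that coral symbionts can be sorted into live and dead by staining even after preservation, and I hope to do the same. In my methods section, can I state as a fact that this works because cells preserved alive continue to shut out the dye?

No, I would be presenting a likely explanation as a settled one. What I can say firmly is that Symbiodiniaceae fixed alive in 10% formalin remain golden-brown in trypan blue, whereas those that had already died become blue. For the reason, I'll write that this "probably reflects continued exclusion of dye during brief staining."

My algae are also different organisms. The coral result is good reason not to write off my preserved tubes, but I need a check before trusting their colors. I'll prepare healthy algae, killed algae, a 50:50 mixture and one fresh sample from the hydra dishes. Half of each gets 0.16% trypan blue for five minutes straight away. The other half gets the same stain after fixation and two weeks of storage.

Distinct controls and matching halves would let me report unstained/(unstained + blue) as estimated viability at fixation. Failing that, I'll assess viability in fresh material and take only cell counts from the tubes. Even a pass would not prove the mechanism, so I'll run the check and keep "probably" in the sentence.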